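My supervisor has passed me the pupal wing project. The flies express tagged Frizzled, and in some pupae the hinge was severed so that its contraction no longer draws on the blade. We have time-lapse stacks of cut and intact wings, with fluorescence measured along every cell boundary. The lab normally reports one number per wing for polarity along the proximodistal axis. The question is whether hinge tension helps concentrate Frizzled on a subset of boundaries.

First comes an amplitude for every individual cell, with no reference to the wing's axis. Fitting boundary brightness to m + a·cos2θ + b·sin2θ, where θ is the boundary's angle from proximodistal, gives me A = √(a² + b²). I must average those amplitudes, since averaging the coefficients would make a disordered wing look weakly polarised.

Our customary number amounts to A·cos2δ, where δ = ½·atan2(−b, −a) is how far the bright boundaries deviate from running across the wing. Hinge contraction can reorient them, so that number could change with no additional Frizzled. An offset of 30° is enough to halve it.

My recruitment test is therefore A and its slope over time in age-matched, identically imaged wings, with intervals calculated across pupae. I'll examine |δ| as a second question, and shuffle brightness within cells to see what noise alone produces.

Even for myosin, labs disagree about recruitment under tension, so I can't presume the answer for Frizzled. I'll look directly at whether stretching boundaries gain density faster than similar ones in cut wings.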